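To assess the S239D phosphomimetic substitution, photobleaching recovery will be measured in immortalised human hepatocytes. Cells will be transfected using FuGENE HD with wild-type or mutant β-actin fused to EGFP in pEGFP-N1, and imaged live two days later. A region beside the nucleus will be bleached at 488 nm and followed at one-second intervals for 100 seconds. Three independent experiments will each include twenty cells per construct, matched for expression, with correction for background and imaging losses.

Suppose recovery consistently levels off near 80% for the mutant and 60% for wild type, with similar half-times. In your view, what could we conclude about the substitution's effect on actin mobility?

Fluorescence returns to a bleached region as unbleached actin diffuses in and exchanges with bleached subunits. The plateau measures the fraction that exchanges during the observation, while the half-time describes how quickly that fraction does so.

EGFP is bulky and can impair actin's incorporation into some structures, so could the tag explain the difference? Both constructs carry the same tag in the same position, at matched expression in the same cells. Any general mislocalisation or disturbance of endogenous actin is therefore shared. It could shift the absolute values, but producing this gap would require a specific interaction between tag and substitution, which nothing here suggests.

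We can conclude that S239D raises the mobile fraction of the tagged β-actin from about 60% to 80%, halving the pool that is immobile over 100 seconds from about 40% to 20%. Similar half-times indicate that the mobile pool exchanges at about the same rate. This is consistent with less of the mutant being held in stable filaments or other long-lived complexes near the nucleus.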